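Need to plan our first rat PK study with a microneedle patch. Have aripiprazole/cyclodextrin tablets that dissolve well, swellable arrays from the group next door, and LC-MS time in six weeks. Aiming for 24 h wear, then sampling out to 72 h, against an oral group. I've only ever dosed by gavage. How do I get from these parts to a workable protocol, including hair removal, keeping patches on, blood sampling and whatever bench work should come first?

I'd spend three weeks on bench work, one on a three-rat pilot, then run the study. Confirm now that your animal approval covers everything.

- Ask what the arrays are made of. Tablets rich in HP-β-cyclodextrin can make Gantrez/PEG/carbonate needles shed tips in skin despite good dry strength. If that's your pairing, request PVA/PVP crosslinked with citric acid now. Other pairings still need checking.
- On the bench, check insertion and 24-hour permeation in rat skin with your actual tablets, including wetting volume and intact removal. Inspect both needles and unwiped skin under magnification. Size the dose from delivery, since much stays in the patch.
- Start with six Sprague Dawley rats per group, 250 to 300 g. About 10 mg/kg is a reasonable oral dose.
- Clip the back the day before under isoflurane, apply depilatory cream for two to three minutes and rinse well.
- Under anaesthesia, press arrays into a supported skin fold for 30 seconds. Add the wetted tablet inside an adhesive foam frame, cover with Tegaderm and wrap with kinesiology tape, leaving breathing free. House singly during wear, and anaesthetise the oral group similarly.
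- Take 150 µL from the tail vein into EDTA at 1, 2, 4, 8, 24, 30, 48 and 72 hours, swapping 30 for 0.5 in the oral group. This stays below 10% of blood volume. Freeze plasma at −80 °C.
- Aim to quantify 1 ng/mL of aripiprazole and dehydroaripiprazole, ideally borrowing an early LC-MS day for the pilot.

Patch loss is the likeliest failure, so acclimatise rats to wraps and keep jackets as backup. Save used patches to assay residual drug.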